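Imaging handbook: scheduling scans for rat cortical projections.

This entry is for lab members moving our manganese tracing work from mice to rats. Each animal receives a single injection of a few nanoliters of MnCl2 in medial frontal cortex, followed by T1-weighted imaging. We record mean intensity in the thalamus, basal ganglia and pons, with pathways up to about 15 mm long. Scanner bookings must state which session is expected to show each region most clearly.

1. Estimate arrival as length divided by speed. At the optic nerve rate of about 5 mm/h, 15 mm takes three hours. Once scans fall well after arrival, assigning distant regions to later sessions can get the order backward.
2. Provisionally book direct targets, including pontine ones, for an early session around 6 h. A tiny deposit largely empties within a day, so clearance overtakes supply and next-day imaging understates them.
3. Book the globus pallidus and substantia nigra for 24 h as well. A heavily loaded striatum may keep supplying them. An indirect route alone does not justify this expectation.
4. Run a pilot before fixing the schedule, because these expectations come from limited mouse evidence and rat brains are larger. Scan before injection and at 30 min, 6 h and 24 h, adding intermediate times to locate peaks.
5. Align and normalize the images, then compute 100 × (S(t)/S(30 min) − 1) from mean regional intensity S. This reference discounts early diffusion.
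6. Verify that the injection site dims, since the predicted fading depends on it.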